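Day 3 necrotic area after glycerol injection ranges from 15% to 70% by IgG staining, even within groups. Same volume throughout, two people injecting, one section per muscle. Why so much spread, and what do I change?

The likeliest cause is uneven glycerol delivery, exaggerated by sampling a patchy lesion with one section.

First, plot your results by injector and cut existing blocks at three to five levels. An offset between people points to technique, while large swings within a muscle point to sampling.

Next time, use one injector or balance both across groups. Under anaesthesia, insert the needle along the muscle axis to a marked depth, inject slowly while withdrawing, and pause 10 seconds before removal. Use one well-mixed glycerol batch, and practise with dye on cadavers to check spread and leakage.

Average whole sections from at least three fixed levels using one threshold rule. If the spread persists, check adjacent H&E sections, since IgG can miss fibres already being cleared by day 3.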